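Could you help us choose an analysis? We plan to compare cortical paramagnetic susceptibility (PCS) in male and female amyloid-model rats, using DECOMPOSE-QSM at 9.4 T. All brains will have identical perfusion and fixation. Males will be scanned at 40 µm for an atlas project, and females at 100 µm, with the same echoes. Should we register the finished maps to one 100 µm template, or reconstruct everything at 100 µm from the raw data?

Residual blood is the first thing most people would query, but your shared perfusion protocol gives no reason to expect more in one sex.

I'm more concerned that your groups would enter a model at different levels of detail. A calculation that apportions a signal between opposite contributions can shift its allocation once small sources are blurred into their background. Smoothing the answers afterwards cannot undo an allocation already made.

In fixed amyloid-bearing mouse cortex, going from 30 to 90 µm raises mean PCS while lowering diamagnetic magnitude, |DCS|. They don't simply cancel and shrink together. The cause is probably dilution of small diamagnetic plaques and inadequate sampling of their fields. For rats this is only a suspicion, but if it carries over, your females would look richer in iron and poorer in amyloid even with identical tissue.

Take the second route. Crop the males' complex k-space to 100 µm, keeping the field of view, then repeat unwrapping, background removal, inversion of each echo and decomposition. Use the same physical kernel sizes for both sexes.

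To settle whether rats show the bias, process the males at 40, 60 and 80 µm too. In matched cortical regions, with vessels and artifacts excluded, plot net susceptibility, |DCS|, PCS and |DCS|/(|DCS|+PCS) against voxel size. If they behave like mice, PCS should climb as |DCS| drops. Whatever the curves show, test the sex difference on the matched 100 µm reconstructions.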